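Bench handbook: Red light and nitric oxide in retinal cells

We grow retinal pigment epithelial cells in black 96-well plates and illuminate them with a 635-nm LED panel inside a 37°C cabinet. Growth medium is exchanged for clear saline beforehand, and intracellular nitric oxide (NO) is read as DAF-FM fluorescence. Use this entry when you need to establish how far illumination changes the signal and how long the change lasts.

1. **Put pyruvate in the exposure buffer.** Use Dulbecco's phosphate-buffered saline with 8 mM sodium pyruvate and 5 µM DAF-FM diacetate. This choice matters most, because saline alone supplies no fuel. Expect light to add roughly 15% to the signal with pyruvate and nothing without substrate. With succinate, expect a drop of about a fifth an hour after exposure.

2. **Pilot the buffers on one plate.** Include pyruvate, no substrate and any fuel you intend to use, each with foil-covered shams. Fuels are not interchangeable, and neither glucose nor arginine is a verified substitute. Take your predicted direction and sample size from the matching buffer.

3. **Begin at 0.8 mW/cm² for 60 minutes.** This delivers 2.88 J/cm², close to where the response with pyruvate should level off. Test other doses by changing the duration, because irradiance itself affects the signal per joule.

4. **Read at once, then repeatedly for several hours.** With pyruvate, the gap from sham may narrow within a quarter of an hour and reopen at around an hour and a half, so one reading can mislead. Estimate production rates from slopes, since the dye accumulates signal.

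5. **Compare within each buffer and time.** Percent change is 100 × (exposed − sham)/sham. Record raw values too, because shams without fuel or with succinate can be several times dimmer, which inflates percentages.

6. **Confirm that the signal reflects NO.** An NO scavenger should suppress the response, and illuminating dye without cells should not reproduce it.

7. **Troubleshoot the fuel first.** If shams are dim and the response is flat or negative, repeat with pyruvate before adjusting the lamp.

These expectations rest on a single line, wavelength and probe, so trust your pilot where it disagrees. They do not establish behavior in complete medium or tissue.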